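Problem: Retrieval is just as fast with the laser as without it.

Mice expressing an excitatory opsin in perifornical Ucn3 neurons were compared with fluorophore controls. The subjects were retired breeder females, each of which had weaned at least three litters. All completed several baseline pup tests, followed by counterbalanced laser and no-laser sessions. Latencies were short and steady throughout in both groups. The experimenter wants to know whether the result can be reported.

Blaming the baseline sessions would be a mistake here, and would lead to a needless repeat. That explanation fits pup-naive virgins, in which one unstimulated encounter can establish care that withstands later activation. Those animals need an ON, OFF, ON schedule from their first exposure. These breeders had raised several litters before testing, so the baselines did not introduce them to parenting. The design is appropriate.

Work through the usual checks for a null result.

1. Measure light output at the patch cord and confirm the pulse settings.
2. Verify opsin expression and fibre placement.
3. Confirm that light activates the cells, using Fos staining or recording.
4. Estimate the laser versus no-laser change in the opsin group relative to controls, accounting for repeated measures and order. Retain any failures to retrieve as censored latencies.

If the checks pass, report no detectable suppression in experienced mothers under these settings, with a confidence interval showing how large an effect remains plausible. Leave the question open for females without pup experience.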